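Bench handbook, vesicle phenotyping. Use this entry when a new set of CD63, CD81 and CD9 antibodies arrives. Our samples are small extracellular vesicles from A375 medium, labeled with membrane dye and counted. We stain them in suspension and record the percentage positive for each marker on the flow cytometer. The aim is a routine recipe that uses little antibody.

1. Compare 25 and 100 µL for each antibody, holding concentration and vesicle number fixed. Small reactions can lower CD63 positivity roughly fourfold while sparing CD81 and CD9.
2. At both volumes, cross 2.5–20 µg/mL with 2.5 × 10^6 to 10^7 vesicles. Fewer vesicles can improve labeling when doubled antibody does not.
3. Gate on concentration-matched isotypes, because background can climb with dose.
4. Keep the cheapest recipe that more volume, more antibody and fewer vesicles cannot improve. Judge by percentage positive, because intensity can stay flat despite undercounting.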